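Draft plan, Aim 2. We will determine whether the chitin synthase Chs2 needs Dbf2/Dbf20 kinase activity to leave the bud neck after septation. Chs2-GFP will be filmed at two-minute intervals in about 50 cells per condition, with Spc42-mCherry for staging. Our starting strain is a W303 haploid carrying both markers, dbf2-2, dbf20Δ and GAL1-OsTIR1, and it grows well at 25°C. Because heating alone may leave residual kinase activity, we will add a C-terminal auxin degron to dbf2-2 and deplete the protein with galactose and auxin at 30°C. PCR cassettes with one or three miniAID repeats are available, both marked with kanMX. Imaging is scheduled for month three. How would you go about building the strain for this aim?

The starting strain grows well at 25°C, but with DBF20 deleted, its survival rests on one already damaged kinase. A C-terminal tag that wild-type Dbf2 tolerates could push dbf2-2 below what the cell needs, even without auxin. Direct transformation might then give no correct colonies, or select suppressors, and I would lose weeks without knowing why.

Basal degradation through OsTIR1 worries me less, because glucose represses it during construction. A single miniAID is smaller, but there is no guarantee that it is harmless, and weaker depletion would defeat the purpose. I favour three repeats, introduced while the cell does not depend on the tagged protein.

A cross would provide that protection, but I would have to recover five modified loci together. More seriously, the protection would end at sporulation, just as a plasmid's would end on 5-FOA. I need something that keeps the final haploid alive without giving it another source of kinase.

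These kinases drive mitotic exit by helping to release Cdc14, so easing that release should reduce the cell's need for them. The dominant CDC14-TAB6-1 allele does this. It should also help depleted cells get far enough for Chs2 to reach the neck, which I need before I can film its departure.

I could not calculate whether the tag is lethal or the bypass sufficient. Both are experimental findings, though the evidence so far is thin. Even a single repeat tends to kill dbf2-2 dbf20Δ cells uninduced, whereas with the bypass three repeats allow good growth until galactose and auxin are supplied. Tetrads from a tagged diploid heterozygous for the bypass would show that dependence.

I would put CDC14-TAB6-1 into the starting haploid, then add the three-repeat cassette on glucose at 25°C, keeping the bypass in all controls. I would sequence the tagged allele and run one early pilot at 30°C to see that depleted cells bring Chs2 to the neck. I am confident about the construction, and only moderately sure that septation will proceed normally.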